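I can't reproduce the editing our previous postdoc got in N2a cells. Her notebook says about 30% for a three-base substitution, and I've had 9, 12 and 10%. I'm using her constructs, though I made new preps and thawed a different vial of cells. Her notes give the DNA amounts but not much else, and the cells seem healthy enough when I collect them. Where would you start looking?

I'd start with transfection efficiency, and particularly your new preps. Three results that close together suggest a consistent difference between her procedure and yours, and cells can look healthy while taking up little DNA.

These are the causes I'd consider, in order:

- The preps may contain less good plasmid than you think. RNA inflates absorbance readings, while endotoxin and nicked DNA reduce transfection. Measure with a fluorescent dye, run a gel, and remake doubtful ones with an endotoxin-free kit. Whole-plasmid sequencing will catch a rearranged editor or the wrong pegRNA.
- She may have done something she didn't record. Puromycin selection, sorting or an extra nicking guide could each explain a threefold gap. Check the maps for markers, and email her about enrichment, reagent and harvest day.
- Your transfection conditions or timing may differ. Aim for about 70% confluence, try 1, 1.5 and 2 µL of a reagent such as Lipofectamine 2000 per 500 ng of DNA in a 24-well plate, and compare days three and five.
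- The cells may behave differently. Give them two or three passages after thawing, test for mycoplasma, and avoid cultures that are overgrown or sprouting many neurites.

The quickest test is one plate comparing her old DNA with yours, in your cells and her frozen stock if any survives, with about 10% GFP plasmid in each well. Check fluorescence at 24 to 48 hours. If editing follows the DNA or the cells, you have your answer. If GFP is low everywhere, work on transfection, and if it's high but editing stays at 10%, look at timing or a missing component.

Also run her raw sequencing files through your analysis, since Sanger estimates and amplicon counts can disagree. Any leftover genomic DNA from her experiment would be an even better check.

If nothing explains the gap, sorting the brightest quarter of GFP-positive cells or adding a nicking guide is your best route back toward 30%.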